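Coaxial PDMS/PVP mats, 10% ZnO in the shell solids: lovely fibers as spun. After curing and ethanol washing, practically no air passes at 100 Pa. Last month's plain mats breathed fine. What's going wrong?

My best bet is that ZnO in the shell made the fibers fuse into a film when the PVP came off. Particles touching uncured silicone may hinder crosslinking or mix core and shell, though the mechanism is uncertain. The shell holds even liquid PDMS in shape, so good as-spun fibers tell you little.

Add the ZnO last, especially since most of it washes away with the shell anyway. Spin plain mats, cure for 24 hours at 100 °C and rinse three times in ethanol. Immerse them, supported, in 0.1 to 0.35 mg/mL ZnO in isopropanol, supplying 4 to 14% of the mat's mass. Graft under 365 nm light at 5 mW/cm² for two hours, rinse and dry. Check airflow against plain mats spun alongside, since those vary too.

To confirm the cause, rerun an old plain mat to check the tester, then compare SEM images before and after washing. Merged, rounded junctions suggest fusion. Distinct but packed fibers suggest capillary collapse during drying, so finish with fresh ethanol and dry the mat taut on an open frame, or exchange into water and freeze-dry. Grainy webbing means leftover PVP and ZnO, so use three generous baths of about 15 minutes each. If the pores are closed before washing, PDMS leaked through shell defects, so sonicate the ZnO better and cut the core flow by about a quarter.

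Also cure two dabs of fresh 10:1 PDMS, one with your ZnO. If only that one stays tacky, try uncoated powder, since amine or sulfur bearing coatings and dispersants can poison platinum. If both do, check the resin, gloves and oven. Two firm dabs don't rule out fusion in the fibers.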